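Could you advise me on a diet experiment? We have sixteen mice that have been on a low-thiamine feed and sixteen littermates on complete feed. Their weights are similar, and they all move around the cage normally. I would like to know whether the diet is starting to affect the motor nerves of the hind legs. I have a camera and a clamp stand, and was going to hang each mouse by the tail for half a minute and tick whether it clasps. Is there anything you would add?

Record each mouse for six minutes in a single suspension, and replace the tick box with the angle between its hind legs. Any deficit in animals that walk normally is likely to be subtle. Such mice can look just like controls for a minute or two, with the legs drifting together only afterward, so half a minute could falsely clear the diet.

Have the longer duration approved, secure the stand, point the camera at the abdomen, and end the session if a mouse shows distress. Choose your landmarks and sampling times now. Someone unaware of the diets should then average the angle for each animal at 1–2 minutes and again at 4–5 minutes. Base your main comparison on the second value, and use the change between them to describe closure.

Most mice on complete feed should still be splayed near the end. The timing comes from one inherited neuropathy and may not transfer to a dietary one, so check a minute-by-minute curve. Deficiency can also affect the brain, which makes nerve conduction, together with rotarod testing, important before you blame peripheral nerves.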